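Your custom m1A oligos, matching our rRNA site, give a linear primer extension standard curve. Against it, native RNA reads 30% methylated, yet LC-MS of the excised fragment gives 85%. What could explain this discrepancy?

My best bet is that primer extension is underreading because your oligos stop reverse transcriptase more efficiently than the native site does. A linear curve shows that the signal scales with the mixture, but doesn't show that it transfers to rRNA, even with matching flanking sequence. Readthrough makes a methylated molecule look unmodified, and can differ enough between templates to explain your whole gap. It also depends on enzyme and dNTP availability. Structure or neighbouring modifications in native rRNA may be responsible, though the cause is uncertain. Run the standards in matched carrier RNA lacking the primer site, and use excess primer with a dideoxynucleotide that terminates readthrough a few bases past the site. This evens out the reaction conditions, but the templates may still behave differently.

Next is loss of m1A from the primer extension sample. Heat and alkaline pH drive Dimroth rearrangement to m6A, which doesn't stop the enzyme but has the same mass. If your LC-MS measured the intact fragment, it would count both as methylated. Keep the RNA near neutral pH and heating brief. Rearrangement in the standards would push your estimate upward, so it can't explain this gap.

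The LC-MS could also be overreading. Fragment mass alone can't distinguish m1A from another base or ribose methylation nearby, and modified and unmodified fragments can differ in recovery and ionisation. If you measured nucleosides, contaminating tRNA fragments could contribute m1A. MS/MS localisation, calibrated response factors and a cleaner excision address these.

The quickest check is to put one RNA preparation and a 50:50 oligo mixture through both methods, including primer extension on the excised fragment if it retains the primer site. A rise towards 85% after excision implicates the native template or RNA background, while a wrong LC-MS value for the mixture points to calibration. Also digest some fragment to nucleosides near neutral pH and resolve m1A from m6A against authentic standards, quantifying with an isotope-labelled internal standard. Substantial m6A would suggest rearrangement.

If they still disagree, use TGIRT or Induro sequencing, counting both stops and mismatches. Treat that as a lower bound, since bypass with the correct T leaves no trace. Until the nucleoside check is done, I'd favour the LC-MS figure for total methylation only. If it confirms 85% m1A, use that native RNA as your calibrator, for this site and protocol only.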